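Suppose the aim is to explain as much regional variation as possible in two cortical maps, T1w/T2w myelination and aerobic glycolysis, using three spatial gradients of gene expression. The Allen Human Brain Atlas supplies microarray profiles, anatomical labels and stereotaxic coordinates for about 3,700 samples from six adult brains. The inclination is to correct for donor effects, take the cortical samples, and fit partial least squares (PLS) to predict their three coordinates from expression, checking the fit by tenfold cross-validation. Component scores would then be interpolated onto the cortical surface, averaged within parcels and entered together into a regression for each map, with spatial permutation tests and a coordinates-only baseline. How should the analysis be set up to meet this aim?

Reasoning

Donor differences could masquerade as spatial structure, since the six brains were sampled unevenly, but the planned correction deals with most of that. Tenfold cross-validation will be somewhat optimistic because neighbouring samples land in different folds, although that affects the reported coordinate accuracy more than the gradients themselves. Smoothness could also inflate significance, and the spatial permutations address that.

What concerns me more is what the training target rewards. If PLS predicts cortical position well, its three scores approach linear combinations of x, y and z. A regression on three such combinations spans the same space as a regression on the coordinates. So the better the first stage works, the closer the second comes to the coordinates-only baseline. Yet myelination is high in separate motor, auditory and visual territories, while glycolysis is high in prefrontal and medial parietal association cortex. No single linear ramp captures either pattern, and cortical training treats the expression differences that might capture them as error.

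I could train on the maps directly, but that would produce signatures tailored to those outcomes, giving up independently defined spatial gradients. The alternative is to change the training samples. Across brainstem, cerebellum, subcortex and cortex, position covaries with large differences in myelination, cell composition and metabolism. Gene weights learned there are under much less pressure to form straight ramps within cortex, so their cortical scores can rise and fall with local biology. They might merely separate major structures, but many of the genes involved also vary between cortical areas, so I would expect useful variation to remain.

I would therefore fit the three components on all of the roughly 3,700 donor-corrected samples, and restrict to cortex only for interpolation and regression. I am fairly sure that cortex-only training risks adding little to the baseline, and moderately confident that whole-brain training will explain more. As one check, I would compare both versions against that baseline on spatially held-out blocks of parcels.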